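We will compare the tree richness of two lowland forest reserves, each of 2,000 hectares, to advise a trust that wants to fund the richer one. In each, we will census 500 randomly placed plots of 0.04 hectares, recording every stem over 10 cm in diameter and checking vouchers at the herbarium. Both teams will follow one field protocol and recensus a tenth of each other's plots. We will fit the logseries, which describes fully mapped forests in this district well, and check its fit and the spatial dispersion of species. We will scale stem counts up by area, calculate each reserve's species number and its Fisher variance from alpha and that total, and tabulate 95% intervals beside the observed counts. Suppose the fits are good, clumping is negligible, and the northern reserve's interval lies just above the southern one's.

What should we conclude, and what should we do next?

The gap between those intervals is probably less convincing than it looks. I have little quarrel with the fieldwork: random plots guard against habitat bias, vouchers and exchanged recensuses address differences between teams, and negligible clumping removes a usual source of false precision. The logseries also has local support at the whole-forest scale, so extrapolating with it is reasonable.

My concern is whether the intervals describe your actual uncertainty. You will have measured 20 hectares per reserve, just 1% of its area. Putting alpha and the scaled-up stem total into Fisher's variance treats alpha as known and the whole reserve as counted. For large totals, that variance approaches alpha times the natural logarithm of two, whether you surveyed twenty hectares or two thousand. An interval that barely responds to survey effort cannot be capturing the error of extrapolation, however good the fit.

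For illustration, take 10,000 sampled stems and an alpha of 50. You would see about 265 species and project about 495, with a Fisher interval of roughly plus or minus 12. Yet some 230 of those species were never seen. Allowing for error in alpha and chance variation in that unseen number, I make the margin nearer 40. Your figures will differ, but two reserves about 25 species apart could then easily be ranked the wrong way round.

I would tell the trust that the north has the higher estimate but has not been shown to be richer. Before any more fieldwork, replace the Fisher intervals with a 95% interval for the difference itself. Repeatedly simulate whole reserves from the fitted models, including uncertainty in stem totals, sample 1%, refit alpha, and compare each projected difference with the simulated truth. Recommend the north on richness if the resulting interval excludes zero. Otherwise, as I expect, advise that the survey cannot separate them and that threat, cost or species of concern should decide.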